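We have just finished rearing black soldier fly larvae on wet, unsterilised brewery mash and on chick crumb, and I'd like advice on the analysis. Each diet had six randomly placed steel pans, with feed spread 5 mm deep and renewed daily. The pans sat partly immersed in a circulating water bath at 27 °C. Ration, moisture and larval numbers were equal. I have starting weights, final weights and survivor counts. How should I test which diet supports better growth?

Your feed lay only 5 mm deep on steel in circulating water, so any heat from microbes or larvae was quickly carried away. In deep boxes, moist diets can warm themselves at different stages, and you need core readings throughout before crediting a weight difference to nutrition. Your pans had no insulated core in which heat could build, so the ordinary comparison is appropriate.

Work out the mean starting and final larval weight for each pan. Convert these to percent growth per day using 100 × ln(final mean / starting mean) / days elapsed. That gives six values per diet. Larvae sharing a pan are not independent replicates, so do not enter them separately.

Plot all twelve values, compare the diets with Welch's t-test, and give the difference with its 95% confidence interval. Present final weight and survival by pan as well, because deaths can leave more food for the remaining larvae. You can then report any clear difference as an effect of diet at 27 °C and this ration, with no further run needed.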